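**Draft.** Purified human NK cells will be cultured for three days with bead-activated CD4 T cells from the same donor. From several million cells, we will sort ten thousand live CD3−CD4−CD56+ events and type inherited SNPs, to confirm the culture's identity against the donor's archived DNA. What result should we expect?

**Comments.** Stray T cells are the obvious worry, but they carry the same donor's genome.

The sort also relies on lineage markers in a setting where other cells may share them, much as a mouse Cre line intended for blood vessels also marks sensory neurons. Co-cultured NK cells can gain CD3 and dim CD4 staining, so this gate will lose some, and counting them would call for a tracking dye before mixing. To bias this result, however, the lost cells would need different inherited alleles from those retained, and they have the same ones.

1. Sort with the gate as drafted.
2. Extract DNA and type the SNPs.
3. Expect a match if the culture is correctly identified.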